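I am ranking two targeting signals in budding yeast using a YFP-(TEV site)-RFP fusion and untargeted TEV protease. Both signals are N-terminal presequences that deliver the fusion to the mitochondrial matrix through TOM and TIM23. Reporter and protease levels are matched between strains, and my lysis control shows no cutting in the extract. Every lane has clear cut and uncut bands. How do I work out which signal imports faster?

Quantify each lane's TEV-cleaved fraction, c, and calculate k_import/k_cut = (1 − c)/c. At matched protease levels, the larger value marks the faster signal. Use unsaturated exposures and replicate cultures.

This calculation requires that cutting stop after import. It can fail for peroxisomes, which accept folded proteins and probably admit protease bound to the reporter, making it necessary to image where the severed fragment lies. Your fusion passes through TOM and TIM23, so it must unfold and leave any bound protease behind. Import should therefore protect it, and you can use your blots as planned.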